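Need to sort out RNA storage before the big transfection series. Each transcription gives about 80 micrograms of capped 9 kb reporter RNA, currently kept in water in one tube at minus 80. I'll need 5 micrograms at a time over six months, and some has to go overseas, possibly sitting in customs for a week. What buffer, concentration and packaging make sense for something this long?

I'd store it as single-use 5 microgram aliquots at minus 80 in RNase-free 1 mM sodium citrate, pH 6.4, at about 0.5 micrograms per microlitre. The mildly acidic pH and chelation slow hydrolysis, which matters when one break in 9 kb costs you the molecule. Your biggest current risk is repeatedly thawing and opening that one tube.

Clean up each transcription with lithium chloride, wash with 70% ethanol and dissolve the pellet before it dries hard. Mix gently, pool preps that pass a quality check so the whole series uses one batch, and dispense 11 microlitres per low-binding tube to allow for pipetting loss. That gives about 14 aliquots per transcription. Freeze on dry ice, thaw on ice just before use and discard leftovers. Your existing stock can be buffered and split at its next thaw if it's intact.

For shipping, use screw-cap tubes in a sealed bag inside a thick, vented polystyrene box. Dry ice disappears at roughly 2 to 3 kg a day, so allow 20 to 25 kg or, better, use a courier that replenishes it during customs holds. Send early in the week, with import paperwork agreed and an accurate description of the RNA.

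If you can't guarantee the cold chain, send it as a precipitate in 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 volumes of ethanol, with glycogen as carrier. This tolerates warming much better, and the recipient just spins, washes and redissolves it. Check the courier's ethanol rules. Drying in commercial RNA stabilisation tubes avoids both ethanol and dry ice, but trial recovery with your transcript first.

Before committing, leave a mock shipment on the bench for ten days, then compare it with a frozen aliquot by denaturing gel and transfection. Keep enough of the batch at home to send a replacement.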